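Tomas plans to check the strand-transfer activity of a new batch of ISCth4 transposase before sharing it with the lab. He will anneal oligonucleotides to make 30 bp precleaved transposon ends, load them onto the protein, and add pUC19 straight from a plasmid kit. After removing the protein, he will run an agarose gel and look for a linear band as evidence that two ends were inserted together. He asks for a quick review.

The plan is sound. A plasmid needs cutting beforehand when it is the donor for ISCth4 end joining, because supercoiled donor gives no detectable junction in vitro. Tomas, however, supplies precleaved ends as oligonucleotides, and his plasmid only receives them. Supercoiled pUC19 reacts readily in this assay, and insertion of two ends converts it into a distinct linear product. Digesting it first would hide the very change he wants to see. He should run a target-only lane for comparison and go ahead with the plasmid uncut.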